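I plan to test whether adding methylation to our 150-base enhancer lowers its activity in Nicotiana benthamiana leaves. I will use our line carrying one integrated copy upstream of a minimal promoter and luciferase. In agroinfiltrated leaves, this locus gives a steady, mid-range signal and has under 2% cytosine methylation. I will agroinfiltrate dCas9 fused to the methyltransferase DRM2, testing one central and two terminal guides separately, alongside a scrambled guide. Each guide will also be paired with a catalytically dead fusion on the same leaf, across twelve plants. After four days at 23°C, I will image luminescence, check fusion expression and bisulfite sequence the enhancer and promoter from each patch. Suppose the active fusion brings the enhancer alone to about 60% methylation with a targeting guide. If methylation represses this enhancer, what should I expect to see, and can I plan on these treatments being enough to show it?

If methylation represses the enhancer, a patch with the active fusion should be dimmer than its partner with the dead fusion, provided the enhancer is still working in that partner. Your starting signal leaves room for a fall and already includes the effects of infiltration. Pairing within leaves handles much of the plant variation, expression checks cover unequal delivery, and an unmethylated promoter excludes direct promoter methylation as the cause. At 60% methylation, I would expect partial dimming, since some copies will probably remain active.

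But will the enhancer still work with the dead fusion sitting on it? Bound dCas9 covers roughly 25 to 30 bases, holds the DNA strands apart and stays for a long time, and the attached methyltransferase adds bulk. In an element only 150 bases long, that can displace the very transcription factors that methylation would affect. Your choice of controls allows for this. You are trying the centre and each end in separate patches, so a guide that happens to cover an important site leaves two other positions to read. You would recognise it because its dead fusion would be dimmer than the scrambled control. Partial obstruction would not spoil the comparison anyway, since both partners carry it and differ only in their ability to methylate.

Could the leaf erase that difference by methylating the enhancer itself? Your baseline answers this, because the integrated locus has under 2% methylation in leaves that have been agroinfiltrated. A rise to about 60%, confined to the enhancer, is just the change whose effect you want to test, and a steady, mid-range signal lets you see a fall.

I would proceed with the experiment as planned. Repression should appear as lower luminescence with the active fusion and an effective targeting guide than with either its dead partner or the scrambled guide. Seen consistently within leaves and alongside the bisulfite results, that would be enough to conclude that adding methylation lowers the enhancer's activity.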